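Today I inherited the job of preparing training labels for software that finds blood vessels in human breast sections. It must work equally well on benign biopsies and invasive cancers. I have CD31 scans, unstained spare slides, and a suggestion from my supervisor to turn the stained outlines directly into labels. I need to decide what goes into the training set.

These outlines arise only where a vessel displays enough antigen to detect. Carcinoma vessels usually display CD31 with little CD36, but most normal lobular capillaries may display CD36 without visible CD31 or von Willebrand factor. My labels could teach the software that healthy capillaries are background.

I'll stain the spares for both CD31 and CD36, discard adipocytes, and verify CD36-only candidates using red cells and surrounding laminin. Every verified vessel with either signal gets one label. Since laboratories disagree about this pattern, I'll first measure how many lobular vessels our CD31 leaves out.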